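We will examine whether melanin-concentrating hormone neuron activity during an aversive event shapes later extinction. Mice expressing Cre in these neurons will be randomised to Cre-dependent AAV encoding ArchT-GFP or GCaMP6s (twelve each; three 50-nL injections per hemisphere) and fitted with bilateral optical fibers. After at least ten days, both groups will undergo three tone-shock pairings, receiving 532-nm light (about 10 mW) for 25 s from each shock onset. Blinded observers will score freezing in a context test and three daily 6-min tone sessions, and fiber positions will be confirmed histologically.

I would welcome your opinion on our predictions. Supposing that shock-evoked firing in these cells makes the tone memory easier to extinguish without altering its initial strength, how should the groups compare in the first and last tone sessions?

The groups share surgery, viral exposure, fibers, shocks and illumination, so the comparison rests on whether anything besides timed silencing fails to cancel. Light at 10 mW for 25 s can warm nearby tissue modestly and may be visible, but both groups receive it. GCaMP6s does not pump ions in response to green light, so it is a reasonable control for those effects.

The expressed proteins do differ. ArchT could impair cells without illumination, while GCaMP6s buffers calcium. Either would need to alter the population's function enough to change extinction days later. With small injections and expression lasting weeks, that is unlikely, since such damage is mainly a concern with very high or prolonged expression. Cell counts and morphology can be checked in the planned histology, and an unilluminated ArchT group would be warranted if they look abnormal.

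Rebound firing at light offset is also specific to ArchT. However, it would arrive about 25 s after shock onset, well after the immediate response, and a brief burst then is unlikely to substitute for shock-locked activity. Ramping the light down would reduce it further.

Under the stated supposition, silencing removes a signal that makes the memory easier to extinguish while leaving its initial strength intact. The groups should therefore freeze similarly at the start of the first tone session. Because six minutes of tone already permits extinction, controls may begin to fall below the ArchT group later in that session, so its first minute or two is the best measure of initial memory. By the last session, GCaMP6s controls should freeze substantially less than they did initially, while ArchT mice should show a smaller decline and freeze more than controls. The predicted result is a group-by-session interaction, with comparable starting levels and more persistent fear after silencing.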